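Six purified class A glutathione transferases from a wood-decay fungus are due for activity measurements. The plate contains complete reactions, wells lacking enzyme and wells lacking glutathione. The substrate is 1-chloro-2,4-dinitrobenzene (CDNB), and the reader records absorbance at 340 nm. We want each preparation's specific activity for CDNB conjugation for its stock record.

1. Subtract the slope of enzyme-free wells containing both substrates from the slope of each complete reaction. Spontaneous conjugation would otherwise inflate every result, especially for weak enzymes.
2. Keep the wells lacking glutathione as ordinary negative controls. That practice misleads with 4-methylumbelliferyl acetate, which fungal class A enzymes can cleave unaided and whose cleavage glutathione can suppress. Here the measured product is the glutathione conjugate of CDNB, which cannot form without glutathione. There is no second activity to score.
3. Use the early, linear part of each trace, and check that doubling the enzyme doubles the corrected slope. This shows that the rate reflects the amount of catalyst.
4. Divide the corrected absorbance change per minute by 9.6 mM⁻¹ cm⁻¹ and by the path length in centimeters. Multiply by the volume in milliliters and divide by milligrams of protein to obtain µmol/min/mg.
5. Record preparations indistinguishable from the blank as having no detectable CDNB activity. Name the substrate, because the result does not rule out other functions.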